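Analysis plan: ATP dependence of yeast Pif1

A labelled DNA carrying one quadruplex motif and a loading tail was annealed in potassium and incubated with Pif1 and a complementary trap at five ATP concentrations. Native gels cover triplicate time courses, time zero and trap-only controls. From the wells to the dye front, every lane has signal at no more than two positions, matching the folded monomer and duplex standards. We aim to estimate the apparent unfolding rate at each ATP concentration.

The lanes contain only monomer and duplex, with nothing slower even at time zero or in the wells. Duplex becomes a misleading readout when the preparation also holds an intermolecular quadruplex, which a helicase can convert to the same product while the monomer stays folded. No such pool is present here, so the duplex gained is monomer lost, and the standard calculation applies.

We will subtract local background, measure the monomer (M) and duplex (D) bands, and calculate the fraction trapped as F = D/(D + M). Each replicate will be fitted to F(t) = F(0) + A·[1 − exp(−kt)], and residuals will be inspected to confirm that one exponential is adequate. Trap-only reactions will be analysed identically and plotted alongside to show how much capture occurs without Pif1.

For each ATP concentration, we will report the mean amplitude A and rate k with their spread across replicates. Rates will be described as apparent, because DNA that refolds before meeting the trap is not counted.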